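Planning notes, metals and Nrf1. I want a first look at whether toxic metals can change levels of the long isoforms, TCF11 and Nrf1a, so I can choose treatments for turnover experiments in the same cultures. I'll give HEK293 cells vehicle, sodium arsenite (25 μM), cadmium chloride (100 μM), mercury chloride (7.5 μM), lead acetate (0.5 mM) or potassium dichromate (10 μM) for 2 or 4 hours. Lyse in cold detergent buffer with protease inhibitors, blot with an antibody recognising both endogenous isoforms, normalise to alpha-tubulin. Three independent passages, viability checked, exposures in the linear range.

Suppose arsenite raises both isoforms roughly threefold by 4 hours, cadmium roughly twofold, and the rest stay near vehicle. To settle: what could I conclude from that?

I first wonder whether the response could be peculiar to HEK293, since metal uptake, glutathione and metallothionein levels vary between cell types. That could change the ranking in liver cells or neurons. But the purpose is to choose treatments for turnover experiments in these same cultures, so even a response unique to HEK293 would lead to the right choice.

Next I consider whether the blot could manufacture an increase. Tubulin would have to fall by half to two-thirds relative to the rest of the lysate to explain these ratios, which is unlikely within four hours in viable cells and would be conspicuous on the membrane. Nrf1 does shift between glycosylated, deglycosylated and cleaved forms, so I would quantify the same band region in every lane. A real twofold or threefold rise in that time is quite reasonable for such a short-lived protein.

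The negative results have narrower meaning. Lead at 0.5 mM is likely to precipitate partly with phosphate and carbonate in the medium, and any serum will bind much of the mercury. Available doses could be well below nominal ones, so I would not rank intrinsic potency or call those metals incapable of affecting Nrf1. That does nothing to weaken the two positives.

I would conclude that arsenite and cadmium raise endogenous TCF11 and Nrf1a in these HEK293 cultures, by about threefold and twofold, while the other three have no clear effect at the doses and times tested. I would take 25 μM arsenite for four hours into the turnover experiments, with 100 μM cadmium as the second treatment. Whether the rise reflects slower degradation or greater synthesis is what those experiments can then establish.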